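To find the few bacteria in a population that withstand an antibiotic, microbiologists look for colonies near a drug-soaked disk. Some survivors of meropenem take 40 hours to appear, so plates discarded after one night can be falsely reassuring. Wherever quick responders set the timetable, slow ones risk being counted out.

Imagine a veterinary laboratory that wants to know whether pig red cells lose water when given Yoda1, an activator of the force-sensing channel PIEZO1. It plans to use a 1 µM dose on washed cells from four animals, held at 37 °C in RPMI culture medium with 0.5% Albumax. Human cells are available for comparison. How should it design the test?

Someone must decide when an unchanged sample counts as negative. The usual sign of water loss, greater resistance to bursting in dilute saline, may arrive late, just as the colonies do. Stop too soon, and a delay could be published as a species difference.

There are grounds for suspicion. Human cells given this dose dehydrate within 30 minutes in saline with 2 mM calcium. In RPMI/Albumax they look unchanged through roughly 3 hours and need about 6, probably because calcium is lower. Pig cells may differ, so their timing has to be measured.

The laboratory should test both species at 0.5, 3, 6 and 24 hours, each against solvent-treated cells from the same individual. It should also treat both for 30 minutes in the calcium-containing saline, with the human cells serving as the positive control.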